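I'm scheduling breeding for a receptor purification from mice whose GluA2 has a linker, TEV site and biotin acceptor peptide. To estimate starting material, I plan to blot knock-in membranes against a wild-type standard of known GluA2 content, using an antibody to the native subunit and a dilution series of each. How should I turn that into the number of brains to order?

Your dilution series will reveal any saturation, so I wouldn't worry about that. Notice instead that the standard and the unknown are different molecular forms. A calibration transfers between forms only if they respond alike, and any mismatch carries into everything calculated from it.

Your standard is untagged, while tagged GluA2 smears and gives too little blot signal, through a mechanism nobody has identified. You would underestimate receptor per brain and breed more mice than necessary.

Small as the tag is, it makes normal abundance look low, so take it off for the estimate. Solubilize portions of both preparations in mild detergent, with no SDS, heating or cysteine-alkylating inhibitors. Incubate each with and without TEV, starting at 1:50 enzyme to protein by mass for an hour at 30°C. Check that cleavage is complete and the standard's signal is unchanged. Calculate receptor per brain from the cleaved lanes, allow for purification losses, and base your order on that.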